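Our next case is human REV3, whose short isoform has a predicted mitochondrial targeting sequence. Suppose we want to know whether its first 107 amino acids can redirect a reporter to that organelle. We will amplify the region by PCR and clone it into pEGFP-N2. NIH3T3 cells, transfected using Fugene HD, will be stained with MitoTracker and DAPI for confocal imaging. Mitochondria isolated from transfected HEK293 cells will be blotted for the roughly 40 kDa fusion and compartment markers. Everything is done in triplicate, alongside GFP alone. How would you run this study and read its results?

I start with what separates the fusion from GFP alone. It gains a potentially basic, amphipathic segment that could bind the mitochondrial surface, so stickiness would not cancel against the control. Binding after homogenisation could explain a blot band, but hardly a crisp mitochondrial pattern in intact cells. Surface binding in cells could give both, although that would still be redirection to the organelle, and a functional presequence usually carries GFP inside. It matters only if I claim import.

The constructs may also yield different products. EGFP keeps its own start codon, so weak initiation at the insert could produce enough free GFP to mask targeting. Presequence cleavage could also shrink the fusion, so I would not insist on 40 kDa.

I would clone the short isoform's first 107 codons in frame, with a good Kozak sequence and no stop, preferably removing EGFP's ATG. At 24–48 hours I would image modest expressers with sequential channels, then blot total, cytosolic and mitochondrial fractions for GFP, tubulin, lamin, Tom20 and HSP60. Colocalisation and mitochondrial enrichment, with GFP alone remaining diffuse and soluble, would show that the segment is sufficient for targeting, though not where endogenous REV3 resides. To extend that to import, I would add proteinase K with and without Triton. Imported fusion should survive while Tom20 is digested, then be lost or trimmed to the resistant, roughly 27 kDa GFP core in detergent.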